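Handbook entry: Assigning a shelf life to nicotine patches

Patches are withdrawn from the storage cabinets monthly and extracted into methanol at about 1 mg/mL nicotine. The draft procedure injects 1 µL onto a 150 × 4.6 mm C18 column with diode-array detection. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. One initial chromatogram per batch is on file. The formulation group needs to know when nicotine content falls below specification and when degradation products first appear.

1. Raise the ammonium hexafluorophosphate to 20 mM in the aqueous component before collecting more time points. Keep 5% acetonitrile and 0.1% formic acid throughout, at 25 °C. Acid alone barely retains nicotine, so retention depends on this chaotropic anion. At 5 mM, even 1 µL of methanolic sample, under 0.1% of the void volume, can give distorted peaks that change between runs. A shoulder could then pass for degradation and shorten the assigned shelf life.

2. Prepare standards and final extracts in mobile phase where possible, especially for larger injections. This removes the solvent mismatch. If both methanol and low salt must stay, inject 0.5 µL.

3. Calculate k = (tR − t0)/t0 from the retention time and void time, expecting roughly 6. Shorten runs with more acetonitrile or a warmer column before cutting salt. Log k falls roughly linearly with organic fraction. You can fit k = a + b ln C for salt concentrations C of 5–40 mM, but adequate retention does not guarantee stable shape.

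4. Overlay about six injections with the real solvent, volume and highest concentration. Compare shoulders, widths and tailing as well as areas, because a single trace cannot reveal variability. The evidence for this effect is narrow and its threshold between 5 and 20 mM is unknown, so check each system.

5. If shapes vary, compare methanol with mobile phase at equal nicotine load, then vary volume at constant mass. This separates solvent effects from overload.

6. Compare the UV spectrum of any extra peak with that of nicotine before reporting a degradant. Nicotine itself may give a second peak, so a matching spectrum calls for further checks.

7. Re-establish the initial values under the final conditions, since every later result is judged against them. If degradants need identification by mass spectrometry, consider HILIC with ammonium formate, because hexafluorophosphate suits that detector poorly.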